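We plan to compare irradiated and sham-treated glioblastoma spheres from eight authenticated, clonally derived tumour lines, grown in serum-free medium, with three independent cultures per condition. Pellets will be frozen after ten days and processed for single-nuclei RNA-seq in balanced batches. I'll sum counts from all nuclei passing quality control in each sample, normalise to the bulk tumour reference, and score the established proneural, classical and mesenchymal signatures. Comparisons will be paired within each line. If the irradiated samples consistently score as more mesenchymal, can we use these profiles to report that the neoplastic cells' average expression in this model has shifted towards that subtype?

My claim concerns average expression in the neoplastic cells, so I need to ask what else could move that average. In a tumour, macrophages can make up a third of the cells and readily inflate a mesenchymal score. These are authenticated clonal lines in serum-free medium, so I have essentially no immune or stromal contribution, and no serum pushing differentiation.

Nuclear RNA differs from bulk tumour RNA, sometimes severalfold for individual genes. That could distort an absolute subtype call. But both arms share the preparation and reference, so those offsets should largely cancel within each line, and balanced batches keep processing from tracking treatment.

Could quality control create the shift? Irradiated cultures may yield more damaged nuclei. If, for illustration, I lost an extra tenth, and those differed from the rest by half a standard deviation in score, the mean would move by only about a twentieth of that cell-to-cell standard deviation. A substantial artefact would need heavy, strongly subtype-specific loss of viable cells' nuclei across lines, which I have no particular reason to expect. Excluding dying cells is appropriate for describing the surviving population.

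Ten days is well beyond the first hours of the damage response and allows several divisions. That is enough time for differential survival, state switching or senescence-associated inflammatory expression to contribute substantially. Each would be a real change in average expression, though, and I am not claiming that individual cells converted or that the change is permanent. Sphere size could matter too, since cores become hypoxic at diameters of a few hundred micrometres, but the sham spheres should be larger, which would tend to oppose the result.

Summing counts avoids treating thousands of nuclei as replicates. With the line as my unit, eight shifts in the same direction would give a two-sided sign-test probability of about 0.008.

I see little risk of a misleading conclusion here. I would proceed as planned and, if the increase is consistent, report that average neoplastic-cell expression in this model has shifted towards the mesenchymal subtype.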